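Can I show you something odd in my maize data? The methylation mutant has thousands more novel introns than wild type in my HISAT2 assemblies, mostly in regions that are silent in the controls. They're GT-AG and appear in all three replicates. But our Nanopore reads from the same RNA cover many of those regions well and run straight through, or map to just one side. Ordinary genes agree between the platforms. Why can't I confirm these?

Most are probably misalignments within reactivated transposons. HISAT2 can split an unspliced read between similar nearby copies and favors GT-AG gaps, so the errors look canonical and replicate.

- Check this first by running EASTR on both genotypes' alignments and your guide annotation, then reassemble. It flags probable artifacts by flank similarity and genomic copy number, catching errors that pass anchor and support filters. Don't discard everything overlapping a transposon, since some junctions there are real. Compare each genotype's flagged fraction and recount novel introns before interpreting any excess.
- If your line differs from the reference, deletions or missing copies can mimic introns. Use a matching assembly or test genomic DNA.
- Some may be real but rarely spliced. Check that Nanopore depth could detect them and that you used minimap2's splice mode.

Passing the screen doesn't prove a junction, so search the raw Nanopore reads for the joined sequences, allowing errors and requiring unique flanks. For important candidates, sequence RT-PCR products from unique flanks, with genomic DNA and no-RT controls.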